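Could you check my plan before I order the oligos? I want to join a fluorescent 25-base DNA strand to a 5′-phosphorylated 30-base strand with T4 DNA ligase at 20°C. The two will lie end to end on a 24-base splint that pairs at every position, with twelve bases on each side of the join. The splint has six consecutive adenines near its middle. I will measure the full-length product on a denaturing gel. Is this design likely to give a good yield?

Yes, order it as designed. A run of six adenines causes trouble when it sits unpaired opposite a flexible tether. With dC on hexaethylene glycol, it gives roughly 10 to 40 times less product than six thymidines, and two unpaired thymidines are the default there. Your adenines are all paired, however, and your strands meet at an ordinary nick, so there is no gap for a spacer to fill. Anneal the three strands, add ligase in its usual buffer, and run your gel. Keep the standard, fully complementary splint.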